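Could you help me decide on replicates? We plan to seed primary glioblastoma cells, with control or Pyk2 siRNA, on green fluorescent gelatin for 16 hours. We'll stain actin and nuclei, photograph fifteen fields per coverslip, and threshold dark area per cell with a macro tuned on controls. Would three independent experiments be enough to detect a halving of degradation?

Before choosing a number, notice that you're trusting a thin coating under conditions in which you haven't examined it. A layer that survives one load can come away under another, and the measurement then describes whatever is left. Filter membranes coated with mineral nanosheets show this: a film that stays on during assembly can float off in storage water, probably because its contact with the support is poor.

Your load comes from the cells, and you're altering them. Any gelatin they drag aside will be counted as digested, so a real halving could vanish or become an increase. Extra replicates would repeat that error.

Pyk2 knockdown can make primary glioblastoma cells fold and tear gelatin that holds under controls, probably by increasing their pull. Run a pilot and view the raw gelatin beside actin in both groups. With labels hidden, outline sharp-edged gaps that adjoin bright, bunched material. Exclude these and the folds from background estimation and thresholding, count nuclei in the same usable regions, and report torn area and excluded cells separately. Then choose your replicate number from the variation between independent experiments scored this way.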